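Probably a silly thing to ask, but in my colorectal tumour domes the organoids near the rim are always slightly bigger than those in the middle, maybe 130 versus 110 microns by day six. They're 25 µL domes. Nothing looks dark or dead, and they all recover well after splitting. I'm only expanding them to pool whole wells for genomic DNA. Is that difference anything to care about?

No, that's normal, and it won't matter for pooled genomic DNA. Organoids near the rim have less gel between them and the medium, so they get slightly better access to nutrients and growth factors. With healthy centres and good recovery after splitting, I'd keep your 25 µL domes as they are.

When you harvest, dissolve the gel in cold recovery solution for 30 to 60 minutes and wash in cold PBS for a cleaner pellet. Rinsing tips and tubes with 1% BSA first stops the organoids sticking.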